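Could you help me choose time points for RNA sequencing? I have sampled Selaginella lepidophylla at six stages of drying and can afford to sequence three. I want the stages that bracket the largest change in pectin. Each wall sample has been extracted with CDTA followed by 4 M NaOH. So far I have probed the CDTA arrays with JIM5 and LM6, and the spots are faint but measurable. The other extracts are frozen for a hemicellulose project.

Thaw the NaOH extracts before booking any sequencing. Selaginella is a spikemoss, and spikemosses release their pectin epitopes mainly in alkali. Your present time course may follow only a small, unrepresentative pool.

1. Print both extracts from every stage as dilution series, matched by starting wall mass.
2. Probe with JIM5, LM19, LM5 and LM6, giving NaOH priority. Keep JIM5 despite the expected ester loss, because it can still bind homogalacturonan extracted with 4 M NaOH. LM19 binds the unesterified form and checks for anything JIM5 misses.
3. From unsaturated spots, calculate each antibody's alkali share as NaOH / (CDTA + NaOH). Few spikemosses have been examined, so this establishes the pattern in yours.
4. Plot both signals and their sum against drying stage, then choose stages around the largest reproducible change. A shifting share with a steady sum may reflect altered extractability.

These curves are semi-quantitative, and the NaOH signals say nothing about native esterification. Before interpreting a decline as pectin loss, measure sugars in the starting walls, both extracts and the residue.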